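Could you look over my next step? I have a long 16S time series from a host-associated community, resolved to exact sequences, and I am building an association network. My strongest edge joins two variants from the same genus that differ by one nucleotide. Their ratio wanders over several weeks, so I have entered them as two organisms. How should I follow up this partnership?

A single nucleotide is well within the variation among one cell's 16S copies. The wandering does not exclude that explanation, since strains carrying both copies in different proportions may be replacing each other.

Confirm the classification, then search both sequences against whole genomes from that genus and its neighbors. Exact matches at separate loci in one genome, given your tight covariation, support merging the nodes and dropping the edge. Note that several strains may contribute. If no genome holds both, present the network both ways, because assemblies often collapse these copies.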